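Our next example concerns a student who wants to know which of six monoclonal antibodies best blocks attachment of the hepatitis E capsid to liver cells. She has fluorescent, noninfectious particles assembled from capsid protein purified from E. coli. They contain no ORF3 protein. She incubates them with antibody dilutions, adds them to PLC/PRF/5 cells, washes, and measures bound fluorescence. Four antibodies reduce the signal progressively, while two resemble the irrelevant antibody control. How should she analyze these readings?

Most of you would fit inhibition curves and compare their midpoints, and you would be right. Recall when a flat curve deceives us. Virus released by PLC/PRF/5 cells keeps an antibody-shielding membrane even with ORF3 knocked out, so it needs detergent stripping before neutralization. Now look at where her particles came from. They assembled from purified protein and never budded through a cell membrane. Their surfaces are already exposed. She should rank the four inhibitors as planned and report that the other two did not block attachment at the concentrations tested.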